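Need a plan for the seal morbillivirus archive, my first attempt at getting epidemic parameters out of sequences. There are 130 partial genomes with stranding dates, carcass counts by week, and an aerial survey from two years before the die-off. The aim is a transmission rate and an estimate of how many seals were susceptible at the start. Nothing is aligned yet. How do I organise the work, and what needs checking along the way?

I'd build a dated tree first, then fit an SIR model in BEAST2 and check it against the carcass counts. Expect growth rate to be better estimated than starting susceptibles, which will lean on the survey.

1. Make one metadata sheet with sequence ID, date, location and species. Stranding lags infection and death, so flag decomposed carcasses.

2. Align with MAFFT against a reference, mask primers and poor ends, and check reading frames and that the fragments overlap.

3. Build an IQ-TREE tree with published relatives. Separate introductions may need separate analyses.

4. Check temporal signal in TempEst and investigate outliers. One season of partial genomes may show little, in which case use a published clock rate as an informative prior.

5. Estimate early growth from the weekly carcass counts as a benchmark, noting changes in search effort.

6. Run a birth-death skyline with HKY plus gamma, a strict clock and three to five intervals for the reproduction number. Set sampling to zero before collection began, and base the removal prior on published infection durations, roughly two weeks including latency.

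7. Fit BDSIR from the phylodynamics package. Give susceptibles a broad prior from the survey, corrected for seals at sea, two years of growth and prior immunity. Inform the sampling proportion too, since it trades off against population size. Dividing 130 by total carcasses gives a rough upper bound.

8. Run three chains, starting at 50 million steps with 10% burn-in, and look for agreement and ESS above 200. Repeat with wider priors and without sequence data.

9. Calculate beta for each posterior sample as R0 times removal rate divided by susceptibles. Watch the units: with dates in years, two weeks means a removal rate of 26.

10. Confirm you can recover simulated outbreaks resembling yours. BDSIR can overestimate susceptibles and underestimate beta even with converged chains, though this may not apply to your version and priors. If your simulations show it, cross-check those two by approximate Bayesian computation with a tree-shape kernel, which matches simulated trees to yours. Test that on the same simulations, and keep BEAST2 for removal and sampling rates.

If the sequences barely vary, fit an SEIR model to the carcass counts and use the tree to describe introductions and spread.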